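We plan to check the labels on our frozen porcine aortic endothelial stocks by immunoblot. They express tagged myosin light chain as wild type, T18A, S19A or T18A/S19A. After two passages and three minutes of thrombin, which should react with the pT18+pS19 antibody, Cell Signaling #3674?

Best answer: You're identifying engineered material with a marker characterised on natural material, and engineering can create partial states that also score positive. Rat fat stromal cells given the factor Sox10, for instance, display the oligodendrocyte marker O4 without fully becoming oligodendrocytes.

Your partial state is S19A phosphorylated only at T18. If you expect it to be blank, you could discard a good stock as mislabelled.

Expect bands for both wild type and S19A, and none for T18A or T18A/S19A. The antibody probably depends mainly on pT18, although it can look strictly di-phospho-specific in native lysates and immunofluorescence. Run parallel blots for total light chain and pS19, using a vector control to locate the endogenous protein. Wild type reacts with both phospho-antibodies, S19A only with #3674, T18A only with anti-pS19, and the double mutant with neither.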